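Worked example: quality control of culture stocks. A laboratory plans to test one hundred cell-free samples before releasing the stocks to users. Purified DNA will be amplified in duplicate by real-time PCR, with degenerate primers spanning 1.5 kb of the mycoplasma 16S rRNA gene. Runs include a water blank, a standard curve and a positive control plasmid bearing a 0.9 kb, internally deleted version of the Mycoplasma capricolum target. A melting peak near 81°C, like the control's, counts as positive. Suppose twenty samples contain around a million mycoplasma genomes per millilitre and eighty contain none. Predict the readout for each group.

Let's start with what the instrument sees. The dye reports double-stranded DNA, and a melting peak reflects that DNA's stability, so we should ask whether a genuine 1.5 kb product will melt like our 0.9 kb control. At these sizes, length contributes only a few tenths of a degree. Base composition matters more, and the deletion or a different species might shift the peak by roughly a degree or add a shoulder. That should still leave it near 81°C.

Do we have enough template? A million genomes per millilitre is a thousand per microlitre, so an ordinary extraction should put thousands into each reaction. Even allowing for inefficient amplification of a long target, that is a comfortable margin.

Now we take the mycoplasma away and ask what could still give a peak. Degenerate primers can form dimers, but these generally appear late, melt lower and show up in the water too. Stray control plasmid or its amplicon would be more deceptive, because it would pass our melting criterion. But that requires an actual transfer during handling, and nothing described suggests one. Real-time reactions are read sealed, contaminated reagents should show in the blank, and a sporadic transfer into a well would usually give discordant duplicates. The deletion also lets us settle a suspicious result on a gel, where control carryover runs at 0.9 kb and the genuine product at 1.5 kb.

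So we expect the twenty contaminated samples to amplify in both duplicates, with a melting peak near 81°C, and to be scored positive. The eighty clean samples should resemble the water blank, showing either no amplification or a late, lower-melting product, and be scored negative.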